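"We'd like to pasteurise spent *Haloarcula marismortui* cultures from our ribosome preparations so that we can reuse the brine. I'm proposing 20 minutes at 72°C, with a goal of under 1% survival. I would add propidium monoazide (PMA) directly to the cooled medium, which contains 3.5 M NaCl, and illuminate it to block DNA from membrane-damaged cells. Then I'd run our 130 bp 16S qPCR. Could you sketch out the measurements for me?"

The customary approach treats whatever amplifies after PMA as alive, which fails if dead cells keep amplifying. In heat-killed *Halobacterium salinarum* R1 in brine, they do. If your *Haloarcula* behaves similarly, you could reject a pasteurisation that works.

For R1, less salt is not enough. Combining it with both EDTA and a long target suppresses the dead signal roughly a thousandfold. That performance isn't established for your species, so begin with controls.

Run live and killed cells with and without PMA. R1 controls are killed at 70°C for 10 minutes; confirm your own kill by plating. From the threshold cycles, calculate ΔCt = Ct(with PMA) − Ct(without PMA). Keep your protocol if live cells give about zero and killed cells give at least 10.

If the killed value falls short, try the R1 procedure first:

1. Gently resuspend a pellet in 0.5 ml of 2 M NaCl, 25 mM KCl and 15% sucrose.
2. Add EDTA to 5 mM, wait 10 minutes and inspect the cells. Live R1 rods become round. Compare live/dead staining of your heated cells before and after these two steps, since handling damage would understate survival.
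3. Divide the suspension and add 50 µM PMA to one half.
4. Keep both halves dark for 10 minutes. Illuminate for 40 minutes, 0.5 cm from 470 nm LEDs, shaking gently on ice.
5. Lyse 5 µl in 45 µl water. Use 1 µl per 10 µl qPCR, with primers matching your species and spanning about 579 bp of 16S.

If killed ΔCt stays low, test purified DNA in water and in buffer with the long target. Two failures point to the dye or lamp, while failure in buffer alone implicates the buffer. If both work, try adjusting the EDTA and PMA doses. If live ΔCt rises, try less of either and repeat both controls. Finally, calibrate with 0, 25, 50, 75, 90, 99, 99.9 and 100% killed cells.

"Does anyone actually know why the dye struggles?"

Partly. High salt weakens PMA even on purified DNA. EDTA disrupts R1's protein coat, but easier dye entry is only a proposed explanation for its benefit. Your controls are informative either way, so run them first and judge the pasteurisation with the protocol that passes.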